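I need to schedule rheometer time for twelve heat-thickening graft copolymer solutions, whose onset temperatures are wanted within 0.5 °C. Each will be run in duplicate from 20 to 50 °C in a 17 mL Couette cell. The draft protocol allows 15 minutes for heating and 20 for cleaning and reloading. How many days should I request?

That timetable implies 2 °C/min, and assumes the display keeps up with the sample. Wherever sensor and material respond at unequal speeds, saving time buys a bias that duplicates will share. My onsets could all be low, as can happen with poly(N-isopropylacrylamide) in similar cells, possibly through a trailing sensor. Evidence from different labs is mixed, and these copolymers need their own check.

So I'll request one pilot day first, for fresh portions at 0.2, 0.5, 1 and 2 °C/min. That should give the direction of the error and the slow range where the onset stays put. If 0.5 °C/min qualifies, the 24 runs need 32 hours, or about four days. At 0.2 °C/min they need 68 hours, or about nine.

Those bookings will yield G′ upturns, which may be pre-gel onsets preceding gelation and clouding. If gel points are wanted too, I'll add time for isothermal frequency sweeps.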